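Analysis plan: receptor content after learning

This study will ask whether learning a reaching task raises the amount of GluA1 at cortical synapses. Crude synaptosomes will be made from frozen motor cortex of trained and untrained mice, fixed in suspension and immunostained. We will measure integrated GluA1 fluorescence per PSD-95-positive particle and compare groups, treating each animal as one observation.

The conventional approach fixes with formaldehyde and treats every spot as one synapse, but that fixative clumps synaptosomes even when applied briefly, kept cold and quenched. Merged particles sum their fluorescence and could mimic receptor gain.

We will therefore use ethylene glycol bis(succinimidyl succinate), or EGS, at 2–2.5 mM in PBS for 10 minutes, followed by 50 mM glycine, pH 7.0, for 30 minutes at 4°C and capture on positively charged glass. EGS causes no visible extra clumping. Because that has been seen rather than measured, we will inspect unfixed, formaldehyde-fixed and EGS-fixed portions in brightfield at matched density.

That inspection cannot exclude aggregates that form without fixative, and nor can serial dilution. They accumulate with centrifugation and time, so both groups will receive the same minimal handling. For each animal, a parallel coverslip will be stained for VGLUT1 and VGAT, which seldom occupy one terminal, and double positives counted.

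Where double positives appear, we will reduce spins and waiting and reassess. Only preparations that pass will enter the GluA1 comparison.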